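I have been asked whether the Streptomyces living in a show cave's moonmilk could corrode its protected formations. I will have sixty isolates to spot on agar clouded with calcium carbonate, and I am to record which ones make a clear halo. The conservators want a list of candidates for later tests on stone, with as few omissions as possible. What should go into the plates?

The usual recipe includes glucose to encourage acid production, but on minimal agar glucose stops many cave Streptomyces from dissolving carbonate. With 5 g/l in every plate, I should expect only about a third as many positives as without it. I could hand the conservators a reassuringly short list that leaves out most dissolvers.

So my main plate must be minimal agar with 2 g/l CaCO₃ and no added sugar. I will spot each isolate in duplicate, keep uninoculated plates alongside, and read after 4 weeks at 28°C. Growth and halos get separate columns, so that a failed inoculum does not pass for a negative.

Would that catch everything? Roughly a tenth of strains clear only when glucose is present, and omissions matter here. That justifies a companion plate with 5 g/l glucose. Whether a positive strain attacks formations in the cave is a question for the later work, since a halo cannot settle it.

I will pour both media, starting with the sugar-free one, and shortlist every isolate that clears either.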